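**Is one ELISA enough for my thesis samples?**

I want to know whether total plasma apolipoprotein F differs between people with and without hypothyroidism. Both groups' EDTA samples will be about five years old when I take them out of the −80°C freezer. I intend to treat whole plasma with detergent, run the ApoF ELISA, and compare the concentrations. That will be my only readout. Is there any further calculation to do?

**Best answer**

You only need the standard curve and your dilution factor.

Five-year-old plasma does need special treatment when the question is how much ApoF is bound to LDL. With long storage at −80°C, ApoF disappears from the LDL peak on gel filtration and a new peak turns up at roughly 96 kDa. Someone assaying just the LDL fractions would get far too low an answer, and would do best to add the two peaks and present the sum as an estimate.

You, however, are putting detergent-treated whole plasma in the wells. Every pool goes into the same measurement, and movement from one pool to another leaves the total unchanged. There is no missed fraction to add back, and scaling your values upward would count protein that you had already measured.

Give all the samples the same detergent treatment, dilute them into the range of the standards, and spread both groups across your plates. Then multiply each reading by its dilution factor and compare the groups on total ApoF, just as you planned.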